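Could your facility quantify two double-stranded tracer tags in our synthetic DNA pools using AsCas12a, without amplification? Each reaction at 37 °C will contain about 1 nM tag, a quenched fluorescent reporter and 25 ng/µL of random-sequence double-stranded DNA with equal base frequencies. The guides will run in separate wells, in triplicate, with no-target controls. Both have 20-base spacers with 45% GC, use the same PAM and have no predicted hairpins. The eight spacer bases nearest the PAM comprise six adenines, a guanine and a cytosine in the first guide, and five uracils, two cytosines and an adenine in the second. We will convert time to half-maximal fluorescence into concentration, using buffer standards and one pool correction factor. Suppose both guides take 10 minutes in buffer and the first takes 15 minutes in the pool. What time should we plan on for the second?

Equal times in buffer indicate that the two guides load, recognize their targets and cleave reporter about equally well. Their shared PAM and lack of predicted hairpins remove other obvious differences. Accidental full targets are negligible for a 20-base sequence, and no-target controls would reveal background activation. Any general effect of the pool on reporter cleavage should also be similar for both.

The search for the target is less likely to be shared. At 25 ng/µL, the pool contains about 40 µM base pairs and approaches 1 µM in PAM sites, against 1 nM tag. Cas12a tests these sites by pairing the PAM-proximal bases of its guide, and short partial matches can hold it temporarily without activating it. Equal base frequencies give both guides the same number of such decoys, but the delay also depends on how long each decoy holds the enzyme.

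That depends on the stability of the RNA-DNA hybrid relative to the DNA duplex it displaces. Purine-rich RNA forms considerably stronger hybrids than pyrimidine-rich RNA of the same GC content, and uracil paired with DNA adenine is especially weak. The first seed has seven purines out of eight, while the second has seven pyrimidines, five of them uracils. Seeds this different cannot be assumed to share a slowdown, and buffer standards contain no decoys to expose the difference. Weak pairing might suggest that the second guide would escape more lightly, yet the small body of experimental data on this question points the other way. In random DNA at about this concentration, uracil-rich seeds tend to suffer the longest delays, commonly severalfold, whereas seeds rich in adenine lose relatively little time. This is an empirical tendency with exceptions and no proven mechanism, and it could not have been calculated from hybrid stabilities.

The group should plan on substantially more than 15 minutes for the second guide, provisionally 30 or longer, and keep collecting fluorescence until it levels off. Stopping early would lower the apparent maximum and make the half-time look too short.

The actual figure should come from known amounts of each tag spiked into tag-free pool DNA at 25 ng/µL, with each guide given its own calibration. With a single factor borrowed from the first guide, the second tag would probably be underestimated, and closely agreeing triplicates would give no warning.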